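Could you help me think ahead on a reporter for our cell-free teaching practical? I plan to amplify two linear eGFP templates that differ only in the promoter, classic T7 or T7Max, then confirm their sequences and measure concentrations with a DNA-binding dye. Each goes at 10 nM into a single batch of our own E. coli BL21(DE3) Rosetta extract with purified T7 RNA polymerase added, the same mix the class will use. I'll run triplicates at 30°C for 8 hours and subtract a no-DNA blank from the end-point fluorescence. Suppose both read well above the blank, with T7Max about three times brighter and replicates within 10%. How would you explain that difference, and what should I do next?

Let's draw the chain from DNA to mRNA to fluorescent eGFP. We have matched the template concentration, coding sequence, polymerase and extract, so where could a threefold gap enter?

We might suspect RecBCD, which chews linear DNA from its ends in this kind of extract. But our templates are nearly identical and meet the same nucleases. Degradation could lower both yields and favour whichever promoter starts fastest, yet a few promoter bases are very unlikely to triple a template's lifetime. Both signals are well above blank, so enough DNA survives, and the class will use this very mix anyway.

We should also look at the first transcribed bases. If those differ, translation or mRNA stability could contribute. That stops us claiming exactly threefold more transcription, but it doesn't change which template makes more protein.

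So we read this as a real advantage for T7Max, most likely because the sequences flanking its core promoter help the polymerase initiate productively. Next we choose T7Max, prepare enough template for the class, freeze the extract in single-use aliquots, and rehearse once with the classroom volumes, timing and detector. We keep the no-DNA blank, with classic T7 as a useful teaching comparison.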